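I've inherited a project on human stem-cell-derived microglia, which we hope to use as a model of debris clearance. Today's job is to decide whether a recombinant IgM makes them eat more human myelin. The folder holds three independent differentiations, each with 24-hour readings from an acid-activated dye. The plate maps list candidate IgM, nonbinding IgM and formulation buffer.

First I'll divide the candidate's background-subtracted signal by the buffer signal within each differentiation. Nonbinding IgM can lower myelin uptake, so using it as my baseline could make an inactive candidate look stimulatory. I'll claim an increase only if the confidence interval for candidate/buffer, calculated from log ratios and back-transformed, sits above 1. Specificity additionally requires candidate/nonbinding IgM to pass that test. The evidence for suppression is narrow and may not extend to human cells, so I'll check nonbinding IgM/buffer here and report all three ratios.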